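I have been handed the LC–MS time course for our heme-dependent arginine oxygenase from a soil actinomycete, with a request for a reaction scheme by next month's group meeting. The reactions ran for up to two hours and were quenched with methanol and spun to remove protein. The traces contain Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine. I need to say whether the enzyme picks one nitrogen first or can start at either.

Two isomers need not mean two enzymatic routes. Dihydroxyarginine can lose a hydroxyl unaided, leaving an isomer the enzyme may never have made. A no-enzyme blank won't reveal this because it contains no dihydroxy product.

I'll measure fresh, protein-free supernatants with an internal standard, leave them at room temperature, and reinject after several hours, a day and a week, distinguishing isomers by MS/MS. Whichever grows as dihydroxyarginine falls has a nonenzymatic source. The enzyme might make it too, so I'll check whether decay is fast enough to explain the fresh amounts.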